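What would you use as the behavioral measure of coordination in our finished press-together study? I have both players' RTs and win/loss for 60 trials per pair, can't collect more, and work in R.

I'd use each pair's median absolute RT difference, compared with what that same pair gets when its trials are shuffled. The raw gap tells you how close the presses were, and the shuffle tells you how much of that exceeds what two steady, independent responders would achieve. Win rate discards information and, if your threshold scaled with RT, as in the usual (RT1 + RT2)/8, rewards slowing down. Two people simply reacting as fast as possible can also get small gaps and wins without coordinating, because speeded reactions are naturally similar.

1. Remove trials with a missed press or an obvious false start, such as an RT under 100 ms. Keep the original trial numbers, and fix these rules before looking at group effects.
2. For each pair, calculate `obs <- median(abs(rt1 - rt2))`.
3. Set a seed and build the baseline with `null <- replicate(5000, median(abs(rt1 - sample(rt2))))`.
4. Use `log(mean(null) / obs)` as the score. Zero means no benefit from being on the same trial, and positive values mean tighter coupling. Report the raw gap in milliseconds and win rate alongside it.
5. Repeat with shuffling inside blocks of ten trials, since both players speeding up or tiring together can look like coordination.

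Before relating the score to anything else, calculate it separately for odd and even trials, correlate the halves across pairs and apply the Spearman-Brown correction. Baseline-corrected scores can be noisy with 60 trials. If reliability is below roughly 0.6, I'd fall back on the log median gap, with the pair's mean RT as a covariate. Racing doesn't flatter the gap in every sample, so check yours: look for pairs with RTs bunched near 300 ms whose gaps stay just as small after shuffling, and report how many there are.

The shuffle also removes any stable tempo that partners settled on together. If that counts as coordination for your question, use pseudo-pairs from the same condition as the baseline instead.

If you care most about mutual adjustment, use lme4 to predict each player's RT from their own and their partner's previous RT, centered within player, plus trial number, with partner slopes varying by pair. The partner coefficient measures following, though with 60 trials it is better for comparing groups than for ranking individual pairs.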